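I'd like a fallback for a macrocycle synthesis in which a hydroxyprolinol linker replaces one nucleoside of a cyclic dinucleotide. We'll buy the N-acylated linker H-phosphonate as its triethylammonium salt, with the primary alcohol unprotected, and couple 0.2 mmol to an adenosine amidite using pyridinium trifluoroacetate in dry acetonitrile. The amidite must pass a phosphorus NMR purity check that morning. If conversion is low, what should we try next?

Most people would order new amidite, but your morning check will already have excluded a degraded bottle.

I'd look instead at what buying the unprotected compound lets you skip. Deprotecting in the flask does more than uncover a reactive group: it also determines the counterions and residues that travel into the next reaction. A purchased equivalent can have the right skeleton and still be in a form that won't dissolve.

Nucleoside H-phosphonates can behave this way. A triethylammonium salt may stay largely solid in acetonitrile, and then neither more pyridinium trifluoroacetate nor ethylthiotetrazole addresses the trouble. I can't say that your linker will do likewise, so stir a little at 0.1 M in dry acetonitrile and look. If solid persists, low conversion could make you reject a usable linker.

In that event, run the dichloroacetic acid and pyridine treatment just as though there were a DMT group to remove. With a nucleoside salt it can give both better dissolution and coupling without added activator, though exactly what species forms is unknown.

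Check that the linker tolerates acid. For 0.2 mmol, use 2.4 mL of dichloromethane, 36 µL of water and 2.4 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes, followed by 0.29 mL of pyridine. Evaporate, chase three times with anhydrous acetonitrile, and leave the residue unpurified. If it dissolves in 0.5 mL of acetonitrile, add 1.3 equivalents of amidite alone, making 2 mL in all. Successful coupling should show a signal near 140 ppm after 10 minutes.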